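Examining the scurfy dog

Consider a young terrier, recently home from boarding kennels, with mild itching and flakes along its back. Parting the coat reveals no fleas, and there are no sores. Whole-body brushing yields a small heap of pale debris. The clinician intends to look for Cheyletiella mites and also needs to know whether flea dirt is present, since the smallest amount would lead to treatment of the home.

Although mites require a slide, the entire heap should not go onto it. Microscopy overlooks something approaching half of the dogs in which flea dirt can be found, chiefly the lightly contaminated ones. Moistened paper misses fewer, probably because each speck dissolves into a larger mark.

With the hair removed, the dry material is shared equally between two tests. White blotting paper receives one share and three drops of water. It is read after drying for ten minutes, when tapping away the debris exposes any reddish halos. The second share is mounted in liquid paraffin and searched from edge to edge at ×40 total magnification for mites, eggs and dark red, rounded or comma-like droppings.

A lone halo or dropping establishes a positive result, provided that blood from crusts or scratches does not explain the stain. The evidence for this approach is narrow and does not cover microscopy of undivided samples, so clinics should compare their own paired results. Division also leaves less material for mites, and a mite-free slide calls for more brushing if suspicion persists.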